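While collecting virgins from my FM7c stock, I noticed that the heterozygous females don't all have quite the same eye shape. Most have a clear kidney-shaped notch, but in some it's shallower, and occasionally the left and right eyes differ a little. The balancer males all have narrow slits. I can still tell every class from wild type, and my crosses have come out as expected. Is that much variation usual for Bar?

Yes, that's entirely usual. Heterozygous Bar eyes range from a deep kidney shape to a fairly shallow notch, and the two eyes of one fly needn't match. Bar reduces the number of facets formed at the front of the developing eye, and with one mutant and one normal X, small developmental differences show up readily in the outline. Temperature, crowding and genetic background also shift it a little. Males have a much stronger phenotype, so their slits look more uniform.

Since you can distinguish every class and your crosses behave, carry on collecting as you are. The females with shallow notches are just as good to use, and there's no need to select for deeper ones.

If you ever hesitate over a fly, roll her onto her side and compare the front edge of each eye with a wild-type female's. That's especially handy after an outcross, when the new background can make the notch a little subtler.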